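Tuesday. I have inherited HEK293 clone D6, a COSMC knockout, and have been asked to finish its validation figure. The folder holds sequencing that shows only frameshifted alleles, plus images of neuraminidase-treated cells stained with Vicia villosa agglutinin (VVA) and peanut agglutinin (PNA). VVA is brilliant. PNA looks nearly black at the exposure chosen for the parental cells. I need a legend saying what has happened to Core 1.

Writing "Core 1 is absent" would claim more than these files show. An exposure suited to parental cells can hide weak staining, and VVA only tells me that Tn is plentiful. Even the sequencing cannot settle it, since the supposed pseudogene COSMC2 appears to keep a little of the synthase, C1GALT1, working without COSMC.

What I need most is a C1GALT1 knockout of our HEK293 to show me true background. I will stain it beside D6 and the parent after neuraminidase, include no-lectin and galactose-competition controls, and use flow cytometry. Then I will calculate (D6 − background) / (parent − background), remembering that this is relative binding and does not count glycans.

A few fully bright cells would suggest a mixed clone. A dim shift of the whole population above the synthase knockout would probably be real Core 1. The backup explanation rests on lectin staining alone, so I would check whether deleting COSMC2, with guides and primers specific to it, removes the shift.

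For now, my legend reads, "Core 1 is strongly reduced. Faint staining may reflect COSMC2-supported synthesis."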